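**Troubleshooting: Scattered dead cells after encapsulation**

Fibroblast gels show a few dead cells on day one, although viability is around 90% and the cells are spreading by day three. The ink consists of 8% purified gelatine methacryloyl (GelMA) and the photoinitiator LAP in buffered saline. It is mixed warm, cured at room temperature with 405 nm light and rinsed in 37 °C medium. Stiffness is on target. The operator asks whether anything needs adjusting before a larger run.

**Assessment:** Warm handling becomes dangerous when an ink includes a small toxic comonomer such as N,N-dimethylacrylamide. Most of it can linger unreacted in a newly set gel, where it harms warm cells far more than cold ones. Such inks call for curing and rinsing at about 4 °C, with warming postponed until the monomer has been removed.

Here, GelMA is the only polymerisable ingredient, so there is no small comonomer to clear. A few dead cells are normal after harvesting and casting, and spreading suggests a healthy culture.

**Action:** Proceed with the existing protocol. Use freshly collected cells, mix warm, apply the established light dose at room temperature and rinse in warm medium. Split the larger run into batches so that cells do not wait for hours. Continue routine viability checks on days 0, 1 and 7.

Refrigeration may offer these cells no protection. It could also push an 8% GelMA gel above its target stiffness, which would mean controlling the chilling time and repeating the mechanical measurements.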